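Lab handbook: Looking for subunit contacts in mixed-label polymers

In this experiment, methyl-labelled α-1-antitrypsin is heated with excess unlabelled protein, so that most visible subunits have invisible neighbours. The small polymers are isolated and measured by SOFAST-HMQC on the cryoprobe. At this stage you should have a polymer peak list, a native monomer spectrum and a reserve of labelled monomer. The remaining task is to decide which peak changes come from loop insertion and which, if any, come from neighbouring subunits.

1. **Use chymotrypsin to make the inserted monomer.** This choice matters most, because every difference from the reference becomes a candidate contact. Chymotrypsin cleaves P1–P1′ and lets the whole strand insert. Glu-C cleaves P5–P4, so four residues are missing from the strand, and two methyl clusters near the base of sheet A shift by up to roughly 0.3 ppm. They can resemble an interface, and neither thermal stability nor similar crystal structures exclude this error.

2. **Reserve ample monomer and run a pilot.** A large share becomes covalently bound to the enzyme, and activity differs between lots. Enough free product can still be recovered for a two-dimensional spectrum.

3. **Digest overnight at 37 °C.** Use bovine chymotrypsin and antitrypsin at about 1:1.5 by moles, keeping the inhibitor in excess.

4. **Add an inhibitor cocktail active against serine proteases.** This prevents further cutting.

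5. **Purify by anion exchange.** Elute with 0–1 M NaCl in 20 mM Tris, pH 8.0. Exclude complex and intact monomer by SDS-PAGE, since both add peaks. A mass measurement can confirm the site.

6. **Copy the polymer's buffer and temperature.** Both affect shifts. The two samples tolerate 328 K, where polymer lines are narrower.

7. **Assign using Glu-C product.** Its high yield suits assignment near 321 K, without deuteration. Carry over peaks within 0.05 ppm in ¹H first, as these are safest, and require structural sense of the rest.

8. **Map Δδ = √[ΔδH² + (ΔδC/4)²].** Use both references if possible, watching valines 145, 173, 311 and 321. Discard candidate contacts that vanish against the chymotrypsin product, because they report strand length.

9. **Limit the claim to subunit conformation.** Shifts constrain linkage only indirectly. Support is strongest for small, mainly circular polymers made by heating, so test denaturant-induced preparations separately.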